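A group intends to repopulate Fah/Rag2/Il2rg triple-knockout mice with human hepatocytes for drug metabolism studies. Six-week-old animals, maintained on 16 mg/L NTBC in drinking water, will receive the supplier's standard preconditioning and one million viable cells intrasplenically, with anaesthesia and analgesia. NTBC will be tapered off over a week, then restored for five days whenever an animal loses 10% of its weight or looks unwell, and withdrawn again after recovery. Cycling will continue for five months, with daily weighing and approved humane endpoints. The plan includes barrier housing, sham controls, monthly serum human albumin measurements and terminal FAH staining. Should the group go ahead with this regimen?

Fah-deficient hepatocytes accumulate toxic fumarylacetoacetate when NTBC is withdrawn, while transplanted human cells have functional FAH and can replace them. The Rag2 and Il2rg deletions remove T, B and NK cells, so the design provides both a growth advantage and protection from lymphocyte-mediated rejection.

Rising human albumin and FAH-positive nodules would be the expected signs of success. Assay cross-reaction with mouse albumin or nonspecific staining could imitate them, but either would also appear in the sham animals. Human cells surviving without expanding, including any retained in the spleen, could secrete some albumin, but would not explain a sustained rise together with large FAH-positive areas in the liver. Mouse hepatocytes that escape injury by losing an upstream enzyme could stabilize body weight, yet they would make neither FAH nor human albumin. The two readouts together therefore make false success unlikely.

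Little or no repopulation could mean that NTBC had protected the host liver too well. Continuous treatment at 16 mg/L would indeed suppress selection, but here the drug is tapered off and returned only for five-day rescues. Any lingering protection merely lengthens the interval before the next rescue, because the animal's condition determines the timing. Failure could also follow from deaths before the graft expands, a risk that daily weighing, rescue at 10% weight loss or signs of illness, and barrier housing directly address. Poor initial seeding is another possibility, but one million viable cells delivered through the spleen into young, preconditioned recipients is an appropriate dose and route, and five months allows many rounds of division.

Donor lots and individual mice will still vary, so not every animal can be expected to reach the high replacement desirable for metabolism work. Monthly albumin measurements will already show which animals are progressing, and terminal staining will establish how much mouse liver remains.

The group should go ahead with the regimen as described, under its approved humane endpoints.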